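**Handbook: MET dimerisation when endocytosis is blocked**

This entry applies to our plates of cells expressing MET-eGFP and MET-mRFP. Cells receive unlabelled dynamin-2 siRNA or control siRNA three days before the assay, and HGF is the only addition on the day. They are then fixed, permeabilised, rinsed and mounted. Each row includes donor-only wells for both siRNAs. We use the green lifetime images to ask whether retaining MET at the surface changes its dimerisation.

1. Check how uptake was blocked. A fluorescent compound such as dynasore can persist into the mountant and contribute a fast decay that passes for FRET. These plates use unlabelled siRNA, which adds no such emitter, so proceed without drug blanks or correction.
2. Confirm that HGF-induced receptor vesicles are suppressed in knockdown wells. The comparison only answers our question if MET really stays at the surface.
3. Look over the raw images, then mask the cells and fit their decays. Keep the settings constant so that processing does not create differences between wells.
4. Take τD from the donor-only wells in the same row and condition, because baseline lifetime can shift across a plate. Expect about 2 ns for eGFP.
5. Take τDA from the wells containing both tags and calculate E = 1 − τDA/τD. This ratio is appropriate because no drug light is mixed into either decay. For example, 1.8 ns against 2.0 ns would give 10%.
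6. Compare knockdown with control across independent plates, so that the uncertainty includes variation between preparations. Read a reproducible, acceptor-dependent shortening as FRET in the usual way.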